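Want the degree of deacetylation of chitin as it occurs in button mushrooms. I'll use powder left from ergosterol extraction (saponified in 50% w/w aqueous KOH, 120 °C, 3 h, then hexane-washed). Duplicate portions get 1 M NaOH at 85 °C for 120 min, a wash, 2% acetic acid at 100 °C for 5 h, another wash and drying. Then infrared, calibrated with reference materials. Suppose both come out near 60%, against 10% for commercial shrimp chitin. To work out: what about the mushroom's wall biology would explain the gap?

Before reaching for wall biology, I need to follow what this powder has been through. The saponification was meant to free sterols, but 50% KOH at 120 °C for three hours also hydrolyses the acetamide groups of chitin. Those are essentially the conditions for manufacturing chitosan. To explain the gap, it would have to remove a little over half the acetyl groups originally present, which is well within its reach. The shrimp chitin presumably never had that treatment, and duplicates of the same powder would share the damage.

Could the other steps matter as much? Hexane will not cleave amides, nor would ethanol or pressurised carbon dioxide if either was used earlier in the sterol extraction. Any opening of the wall by them would be minor beside the KOH. The 1 M NaOH at 85 °C should remove comparatively few acetyl groups. Hot acetic acid, though, dissolves free chitosan, so after the KOH it will carry off the most deacetylated chains and leave me measuring a selected residue.

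I also expect bound glucan to survive. It adds to the sugar and hydroxyl reference bands without adding amide, so infrared calibrated on pure chitin and chitosan can overstate deacetylation. That could shift the figure appreciably, even in undamaged material.

So I would not explain the 60% by wall biology. It most likely reflects deacetylation during saponification, and native button mushroom chitin should be mostly acetylated. The original value cannot be recovered from this powder. I would start with unsaponified, freeze-dried mushrooms, use the mild alkali extraction, check the acid extract for dissolved chitosan, and measure acetylation by solid-state nitrogen-15 NMR or by released acetate relative to glucosamine. Putting shrimp chitin through the full sequence, KOH included, would show how much the processing alone does.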